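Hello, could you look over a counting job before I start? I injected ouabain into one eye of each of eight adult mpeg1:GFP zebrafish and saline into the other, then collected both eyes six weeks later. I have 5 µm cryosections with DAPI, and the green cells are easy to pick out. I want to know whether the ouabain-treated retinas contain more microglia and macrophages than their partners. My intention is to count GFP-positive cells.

Your GFP count is a suitable measure. The time to distrust an mpeg1 reporter is roughly 24–72 hours after a destructive lesion, when many apparent macrophages are unlabelled and the count has to rest on L-plastin, with identity checks. You collected at six weeks. Overlap between mpeg1:GFP and L-plastin is complete by 14 days, so your regenerated retinas are well past that period, and you can go ahead.

Choose three or four non-adjacent sections per eye at comparable positions, and code the images so that you score them blind. Outline the same retinal layers in every image. Count each intact DAPI-stained nucleus surrounded by GFP-positive cytoplasm, leaving out isolated processes.

Measure length along the base of the outer nuclear layer, then calculate cells per 100 µm as 100 × count / length in µm. Length is a better denominator than area because regenerated retina can differ in thickness. Average the sections for each eye, and compare treated and saline eyes as pairs, with the fish as your unit of replication.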